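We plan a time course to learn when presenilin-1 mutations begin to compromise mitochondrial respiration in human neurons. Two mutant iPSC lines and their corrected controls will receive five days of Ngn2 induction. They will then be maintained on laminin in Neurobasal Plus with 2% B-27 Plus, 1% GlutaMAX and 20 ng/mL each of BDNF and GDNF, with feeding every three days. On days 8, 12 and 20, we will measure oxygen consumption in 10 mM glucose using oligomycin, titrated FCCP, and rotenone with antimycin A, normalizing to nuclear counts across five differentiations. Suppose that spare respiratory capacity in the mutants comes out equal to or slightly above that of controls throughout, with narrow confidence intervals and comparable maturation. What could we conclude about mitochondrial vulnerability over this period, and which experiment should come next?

What does preserved spare capacity actually tell me? It is maximal minus basal respiration, so it can rise because basal demand falls or because stressed neurons add mitochondria. Normalizing to nuclei reveals neither, so I would read basal, ATP-linked and maximal rates separately before calling a slight excess healthy.

Could the assay have missed a deficit? Titrated FCCP argues against inadequate uncoupling, comparable maturation against a developmental offset, and narrow intervals across five differentiations against noise. Selective loss of vulnerable cells should show in the nuclear counts if it were substantial.

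Could glucose be hiding something? Glycolysis can cover an ATP shortfall, but it would not readily conceal a damaged respiratory chain under FCCP. Galactose is therefore not my first choice.

Are the neurons simply too young? Possibly, but what have they been protected from while aging? B-27 Plus is an antioxidant-rich supplement, replenished here every three days alongside BDNF and GDNF. If mutant presenilin-1 injures mitochondria through oxidative stress, the medium could be removing oxidants fast enough to prevent cumulative damage, though evidence for this masking is mixed across labs. A longer time course in that medium might then give another precise null. Trophic support could also contribute, but withdrawing it risks changing maturation, so I would test antioxidants first.

What can I conclude, then? These two mutant lines retain respiratory reserve on days 8 to 20 in this supportive medium. That does not establish that vulnerability is absent or begins later.

Next, I would split each differentiation after induction into matched B-27 formulations with and without antioxidants, keep the basal medium and neurotrophins constant, and repeat the time course, testing the genotype-by-medium interaction. My one precaution is to track survival, since withdrawal could kill the most affected neurons and leave normal-looking survivors. I expect withdrawal to cost the mutants more reserve than their controls, though with only modest confidence, because masking is an inference that these data cannot confirm.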